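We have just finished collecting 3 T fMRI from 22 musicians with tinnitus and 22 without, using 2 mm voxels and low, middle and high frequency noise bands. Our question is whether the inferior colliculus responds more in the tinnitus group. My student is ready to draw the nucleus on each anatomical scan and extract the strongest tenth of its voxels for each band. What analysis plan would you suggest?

Have your student draw blind to group, and prepare a common atlas mask too. A tinnitus increase obtained your way can disappear when the same scans are measured with a template and fixed voxels. The boundary seems to be the larger influence, and it may shift patients more than controls, so matching cannot guarantee that it cancels. This rests on little evidence, so check it in your musicians.

1. Declare the primary analysis now.
2. In each mask, choose the top 10% by each band's t-statistic and, separately, by one F-test of all bands against baseline. Use the latter to compare bands. Add a whole-mask average.
3. Calculate 100 × mean condition coefficient / mean baseline signal in those voxels.
4. With participants and model unchanged, tabulate group means, differences and confidence intervals, altering boundary and selection separately.
5. Compare drawn-minus-atlas amplitudes between groups. Lost significance alone does not establish an interaction.

If the versions disagree, examine mask volumes, registration, temporal signal-to-noise and voxel locations, and report the dependence. A firm claim needs a similar difference under both boundaries.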